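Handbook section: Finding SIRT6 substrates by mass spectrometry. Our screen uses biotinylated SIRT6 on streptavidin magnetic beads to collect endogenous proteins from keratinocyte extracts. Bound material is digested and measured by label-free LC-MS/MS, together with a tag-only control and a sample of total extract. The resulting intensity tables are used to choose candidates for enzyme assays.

1. Begin the day before harvest by giving living cultures 10 mM nicotinamide for 24 hours. Otherwise, cellular sirtuins may strip the acyl groups that favor capture, and a protein plentiful in the extract can be missed. Inhibitor in the lysis buffer cannot put those groups back.
2. Grow vehicle cultures in parallel, because they reveal which interactions depend on treatment.
3. Check viability and acylation, and adjust the exposure accordingly. Support for these conditions is qualitative and limited to one enzyme and substrate pair.
4. Lyse cold and apply each extract to both SIRT6 and control beads. Leave out NAD⁺, which would let the bait turn substrate into product.
5. Divide each protein's bound intensity by its intensity in the matching extract, since a day of treatment can alter expression. Prioritize proteins whose bait-specific recovery rises. Partners that bind regardless of acylation may stay level.
6. Test candidates in a direct deacylation assay. Nicotinamide acts across the sirtuin family, so better recovery does not establish that SIRT6 removes the accumulated modification.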